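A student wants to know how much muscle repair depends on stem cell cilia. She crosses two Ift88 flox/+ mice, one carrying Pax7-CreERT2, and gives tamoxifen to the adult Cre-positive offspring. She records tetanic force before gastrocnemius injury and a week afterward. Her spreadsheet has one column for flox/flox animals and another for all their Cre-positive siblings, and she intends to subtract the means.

Start with what the sibling column contains. Its flox/+ mice have lost one Ift88 copy in their stem cells, which can impair both ciliation and repair.

Let mean recovery be W in +/+ mice and W − D in knockouts. Heterozygotes with a fraction h of that deficit average W − hD. If they form a fraction p of the sibling column, its mean is

(1 − p)W + p(W − hD) = W − phD.

Subtracting the knockout mean leaves D(1 − ph).

Her cross yields two heterozygotes per wild type, so p = 2/3. Supposing h = 0.5, she would see only two thirds of D. Because sample size scales with the inverse square of the difference, she would need about 2.25 times as many mice per group.

To recover D, she must make p zero by using only Cre-positive +/+ siblings as controls. Evidence on the real size of h is thin, but she can estimate it by giving heterozygotes their own column and calculating (control − heterozygote)/(control − knockout).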